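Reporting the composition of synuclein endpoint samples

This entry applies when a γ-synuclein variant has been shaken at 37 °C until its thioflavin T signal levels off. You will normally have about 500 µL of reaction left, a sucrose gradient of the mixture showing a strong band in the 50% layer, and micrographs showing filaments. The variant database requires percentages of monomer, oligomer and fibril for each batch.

1. Resuspend without sonication, which fragments fibrils, and reserve some unspun sample.
2. Centrifuge a measured volume in sucrose-free reaction buffer at 100,000g for 30 minutes. This is the essential step, because dense oligomers can accompany fibrils into 50% sucrose but stay in this supernatant.
3. Determine s, the supernatant concentration divided by the unspun concentration, by HPLC.
4. Immediately run the supernatant through 10–50% sucrose steps at 113,000g for 4 hours, since soluble protein need not be monomeric. Include unspun, fresh monomer and fibril controls.
5. Quantify all fractions, bottom included, by SDS-PAGE, correcting for volume. Call the share in the monomer control's zone m.
6. Enter fibril as 100(1 − s)%, monomer as 100sm% and oligomer as 100s(1 − m)%. Check recovery separately, because these always total 100.
7. Inspect the pellet and bottom fractions by electron microscopy. Fibrils in the supernatant gradient call for a longer first spin. Record a nonfibrillar pellet as pelletable material.

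Evidence for dense oligomers rests mainly on one variant, so measure every batch.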